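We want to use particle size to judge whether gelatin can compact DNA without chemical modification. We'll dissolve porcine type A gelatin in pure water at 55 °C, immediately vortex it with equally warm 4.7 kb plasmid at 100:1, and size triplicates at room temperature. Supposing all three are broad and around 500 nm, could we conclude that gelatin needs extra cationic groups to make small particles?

You would be judging what a material can do from just one of its physical states, the one left over from dissolving it. Assembly can depend on conformation as well as chemistry, and replicates made alike cannot tell those apart.

Your gelatin will encounter the plasmid well above 40 °C, roughly where it loses helical structure. Whether that loss is responsible is unproven, but large, heterogeneous particles are what mixing at 55 °C produces. The same unmodified gelatin gives about half the diameter or less when mixed at 37 or even 23 °C. You would be underestimating it, and taking on a synthesis you may not need. Nor can you count on a cool measuring cell to undo the way the particles formed.

Dissolve the gelatin as planned, then let it and the DNA settle at 37 °C before they touch. Add 100 µg/mL plasmid to an equal volume of gelatin and vortex hard for one minute. Cover 2 to 10 mg/mL gelatin and measure zeta potential, since nearly neutral mixtures aggregate. Consider modification only if the particles stay large across that range with the gelatin cooled first.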